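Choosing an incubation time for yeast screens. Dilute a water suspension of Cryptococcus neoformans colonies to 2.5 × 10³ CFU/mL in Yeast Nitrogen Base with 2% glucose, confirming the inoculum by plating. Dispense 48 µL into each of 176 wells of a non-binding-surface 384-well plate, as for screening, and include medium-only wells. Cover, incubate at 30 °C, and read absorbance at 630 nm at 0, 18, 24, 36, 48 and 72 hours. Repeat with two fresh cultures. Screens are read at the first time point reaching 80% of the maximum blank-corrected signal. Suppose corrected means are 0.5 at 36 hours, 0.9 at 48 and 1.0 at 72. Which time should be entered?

If I imagine the chosen time turning out wrong despite a correct inoculum and clean blanks, I have to look for something that changes absorbance only in wells containing yeast. The non-binding surface is one candidate, because cells might settle unevenly or gather away from the light path. But Cryptococcus grows as a budding yeast under these conditions and needs no attachment, and this hydrophilic coating is unlikely to change its growth much. Settling may affect the absolute reading, but the screen uses the same plate, volume and medium, so that behaviour is properly part of what I am calibrating.

Next I wonder whether the maximum is understated, either because growth continues past 72 hours or because absorbance flattens at high density. The maximum would have to exceed 1.125 for the 48-hour reading to fall below 80%. The signal rises by 0.4 in the 12 hours before that reading and only 0.1 in the following 24, so it is already levelling off. Some optical compression is plausible, but the rule concerns the measured signal over this time course, so it doesn't alter the choice.

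Evaporation from 48 µL could also distort late readings, especially at the edges. However, losing water concentrates the cells while shortening the vertical light path, and these effects largely cancel. In a covered plate at 30 °C, I wouldn't expect it to move the mean enough to matter, particularly as 36 hours falls so far short.

The maximum corrected signal is 1.0, which puts the threshold at 0.8. The 36-hour reading reaches 50% and the 48-hour reading reaches 90%, so I would enter 48 hours.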